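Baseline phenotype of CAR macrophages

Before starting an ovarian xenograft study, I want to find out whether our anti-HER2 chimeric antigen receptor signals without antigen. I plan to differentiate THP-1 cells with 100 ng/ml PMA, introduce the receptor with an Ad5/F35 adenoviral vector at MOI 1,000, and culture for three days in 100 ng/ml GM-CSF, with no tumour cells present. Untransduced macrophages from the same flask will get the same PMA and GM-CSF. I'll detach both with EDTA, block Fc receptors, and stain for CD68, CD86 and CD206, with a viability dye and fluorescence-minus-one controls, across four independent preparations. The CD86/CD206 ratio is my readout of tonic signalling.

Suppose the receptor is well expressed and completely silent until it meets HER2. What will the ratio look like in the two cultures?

A silent receptor contributes nothing, but the cultures also differ in that only one receives adenovirus, at a high dose. Macrophages sense incoming adenoviral particles and DNA through innate pathways, including cGAS–STING, without any need for viral replication. The resulting interferon and inflammatory response tends to raise CD86 and hold down CD206, and three days is well within the time that this can persist.

Matching PMA and GM-CSF won't cancel that effect, and four preparations will simply reproduce it. CD206 is also often low on THP-1 macrophages, so the size of the ratio may be unstable, and you should report each marker separately.

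To isolate tonic signalling, add cells given the same vector at the same particle dose, ideally encoding a receptor that lacks its signalling domain. A silent CAR should match that control.

In your two planned cultures, expect a higher CD86/CD206 ratio in the transduced macrophages, caused by the vector, even though the receptor is completely silent.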